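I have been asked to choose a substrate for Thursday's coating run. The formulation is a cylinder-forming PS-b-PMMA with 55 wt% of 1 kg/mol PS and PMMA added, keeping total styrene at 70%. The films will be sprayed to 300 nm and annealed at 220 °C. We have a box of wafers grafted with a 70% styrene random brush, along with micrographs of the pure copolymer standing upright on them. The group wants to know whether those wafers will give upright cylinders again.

Normally I would reuse the brush that worked, but it was neutral for the neat copolymer. Over half of this film is very short homopolymer, which probably gathers at the substrate because chain ends favor walls. Lying down lets the PS matrix and its homopolymer cover the PS-rich brush. I will therefore predict horizontal cylinders, whereas a lamellar version should mostly stand, even through 300 nm. The evidence behind this is narrow, so I will section one annealed blend film before we commit the box.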